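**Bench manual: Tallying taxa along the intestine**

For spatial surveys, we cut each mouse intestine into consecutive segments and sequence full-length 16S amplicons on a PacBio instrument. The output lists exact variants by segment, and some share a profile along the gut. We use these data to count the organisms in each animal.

The usual shortcut merges variants with constant ratios and splits those drifting between segments. However, separate species can track perfectly, and strain mixtures can make gene copies drift.

1. Use correlation only to select pairs, since both arrangements produce it.
2. Classify both sequences and search both taxa's whole genomes, which reveal individual copies.
3. Merge tight pairs matching separate loci of one genome exactly. Separate pairs matching distinct taxa and each other's genomes poorly.
4. Leave others unresolved, because references are incomplete. Verify critical calls with isolates, as error rates are unknown.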